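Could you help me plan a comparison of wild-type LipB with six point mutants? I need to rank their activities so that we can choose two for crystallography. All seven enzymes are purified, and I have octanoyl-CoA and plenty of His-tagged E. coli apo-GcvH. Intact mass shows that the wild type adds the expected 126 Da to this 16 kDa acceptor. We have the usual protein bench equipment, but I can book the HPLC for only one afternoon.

Your ranking depends on measuring conversion in many samples, and you can do that on ordinary 12% SDS-PAGE. Octanoyl-GcvH runs as a distinct band below apo-GcvH. A mass gain of under 1% would seem to rule this out, but GcvH is small and acidic, and such proteins bind SDS poorly and do not migrate as their mass predicts. A 12% native gel, the tempting alternative, separates this pair less clearly.

1. Establish the separation first. Run apo protein, your mass-confirmed product and a mixture of the two. Adjust the load and run length until the mixture gives two clean bands.

2. Calibrate with known mixtures, using product that is fully modified by intact mass. The shift is established only as a qualitative readout, so check that staining follows composition.

3. Set up each enzyme at 5 µM with 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C. Include a reaction without enzyme.

4. Sample at 0, 2, 5, 10, 20, 30 and 120 minutes. Quench directly in SDS loading buffer, to 1× final, and store at −20 °C.

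5. Put apo and no-enzyme controls on every gel, and assign the bands from them. Within each lane, calculate the fraction modified as lower / (upper + lower), leaving out LipB.

6. Multiply the calibrated fraction by 25 µM and fit the early linear part against time. Divide each mutant's slope by the wild-type slope to obtain your ranking.

7. Spend your HPLC afternoon checking the wild type and your two candidates. Quench separate aliquots in 0.1% trifluoroacetic acid, run a C18 column with an acetonitrile gradient, and integrate at 220 nm. Apo-GcvH is the earlier peak of the pair. Use HPLC as well if you later need kinetic constants.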